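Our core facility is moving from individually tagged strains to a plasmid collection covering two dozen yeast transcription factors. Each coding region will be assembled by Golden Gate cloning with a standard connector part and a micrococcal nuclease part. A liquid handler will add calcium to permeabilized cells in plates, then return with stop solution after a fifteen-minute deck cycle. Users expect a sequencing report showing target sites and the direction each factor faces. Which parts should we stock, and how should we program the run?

The connector and the stop time matter most, because every well inherits them.

1. Stock a connector of about 33 mostly hydrophilic residues, made from eight vector-encoded residues, 3×FLAG and a few junction residues. Do not let the assembly scheme put the epitope elsewhere. A bare eight-residue part offers no assured gain in precision and can turn a bound factor into an empty track, probably when its terminus is too distant from DNA.
2. Stock backbones for both N-terminal and C-terminal fusions. This is how to pursue directional cuts. Start each factor with the end held nearest its bound DNA, avoiding long tails and intervening domains where possible.
3. Blot for expression. Offer a short connector only as a paired comparison for an individual factor, and rebuild expressed noncutters with a longer one before reporting no binding.
4. Program the robot to stop each column about 30 seconds after its calcium addition, staggering columns as needed. Include wells expressing free nuclear nuclease. These early samples supply the reported sites and orientations.
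5. Have the pipeline calculate end count × genome size ÷ mapped fragments and subtract the corresponding control value. For direction, average per base over 100 bp windows aligned by motif strand, using matches at p < 0.001.
6. Require clear enrichment at known sites over random regions before comparing flanks. Label one-sided profiles "oriented" and symmetric profiles "undetermined."

If users request a long digestion, flag its additional poor-motif peaks as needing another binding assay. A bound fusion may gradually cut nearby open chromatin, and the control wells cannot exclude that.

Pilot several structurally different factors before assembling everything. Support for this connector is narrow, support for switching ends is narrower, and 33 residues is not an established optimum.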